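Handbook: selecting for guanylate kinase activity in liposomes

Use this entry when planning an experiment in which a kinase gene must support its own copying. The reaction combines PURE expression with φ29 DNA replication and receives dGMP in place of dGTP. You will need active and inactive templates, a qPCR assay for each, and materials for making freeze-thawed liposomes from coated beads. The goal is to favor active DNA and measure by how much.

The usual approach is to reuse DOPC/DOPE/DOPG/cardiolipin at 50/36/12/2 mol% and trust charged products to remain where they are made. Its flaw is that templates without the kinase gene replicate substantially when producer liposomes are present, even after separate encapsulation. Producers still amplify more, but selection is weakened. The likely cause is nucleotide leakage, although vesicle fusion or short-lived ruptures could also contribute.

1. Make the membrane from DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. This is the most important step, because cholesterol roughly doubles the producers' amplification advantage in a 1:1 mixture of separately prepared liposomes.

2. Prepare the lipid-coated beads fresh. Storage of cholesterol-containing beads for more than two days at −20 °C can compromise the reaction.

3. Load the templates to suit the experiment. For a defined competition, encapsulate each separately so that they start apart. For a premixed pool, dilute the DNA to reduce co-encapsulation. Active DNA is favored in this membrane with either loading method, but dilution does not prevent sharing between vesicles.

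4. Finish freeze-thawing before combining separate batches 1:1, since freezing them together could mix their contents. Reserve some inactive liposomes to incubate alone as a baseline.

5. Keep DNase in the outer solution, so that the result reflects encapsulated DNA.

6. Quantify each template at the start and finish. Its fold amplification is final copies divided by initial copies, which allows for unequal loading. The active value divided by the inactive value is the producers' advantage.

7. For separately loaded batches, compare inactive amplification in the mixture with the baseline. Any extra amplification reveals cross-feeding, which enrichment of the active gene cannot rule out.

8. Expect some inactive DNA to amplify, because cholesterol repairs the link between gene and benefit only in part. Record that background and retain the fresh cholesterol formulation as the standard for this selection.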